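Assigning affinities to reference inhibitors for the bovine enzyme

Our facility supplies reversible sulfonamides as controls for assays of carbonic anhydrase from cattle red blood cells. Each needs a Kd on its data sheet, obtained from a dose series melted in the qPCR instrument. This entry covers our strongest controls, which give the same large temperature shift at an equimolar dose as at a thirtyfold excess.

1. Determine active enzyme, Pt, and space doses closely across 0.5–2 equivalents, because the result depends on locating saturation.

2. Constrain the curve to the inhibitor-free Tm and the earliest saturated dose, leaving higher doses unfitted. This matters most, since the model expects continued stabilization and reads its absence as weaker binding. Slow release of inhibitor may explain the flatness.

3. Solve Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku), which accounts for depletion. Lt is that dose in molar units, and Ku is the free enzyme's unfolding constant at that Tm, calculated from its own melting temperature, unfolding enthalpy and heat capacity change. Extrapolate to the data sheet temperature using the binding enthalpy.

4. Run a pH 5 series with its own unfolding parameters, because weaker binding provides a cross-check.

5. Compute Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))] for both series, using the sulfonamide and zinc-water pKa values respectively. This intrinsic constant should be independent of pH, so label gaps beyond about twofold unconfirmed.

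6. Verify by titration calorimetry at pH 10, where affinity becomes measurable, because the procedure still needs validation for bovine enzyme.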